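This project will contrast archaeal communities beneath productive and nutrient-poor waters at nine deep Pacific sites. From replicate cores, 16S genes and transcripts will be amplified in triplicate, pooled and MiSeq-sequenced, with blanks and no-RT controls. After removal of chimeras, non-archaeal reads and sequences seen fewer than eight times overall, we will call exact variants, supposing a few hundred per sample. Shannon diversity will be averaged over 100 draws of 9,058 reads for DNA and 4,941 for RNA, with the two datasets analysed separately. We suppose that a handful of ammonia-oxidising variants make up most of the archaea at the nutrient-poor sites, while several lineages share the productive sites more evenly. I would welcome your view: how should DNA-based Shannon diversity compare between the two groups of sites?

The detail that draws attention is the removal of sequences seen fewer than eight times, followed by subsampling to 9,058 reads. Both steps trim rare variants, and if the productive sites hold more of these, their diversity will be understated slightly more.

This would matter for an estimate of total richness, but Shannon diversity weights variants by their abundance. A variant represented by one read in 9,058 contributes about 0.001 to the index in natural-log units, so losing a hundred such variants costs roughly 0.1. The threshold also applies across the whole dataset, so many locally rare variants will survive it. With a few hundred variants per sample, about 9,000 reads will capture the proportions that determine the index, and averaging 100 draws makes subsampling noise negligible. The lower RNA depth has no bearing on this comparison because the datasets are analysed separately.

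The supposed difference in evenness is much larger than these effects. As a rough illustration, if five variants share 80% of the reads equally and two hundred share the remainder, Shannon diversity is about 2.8, and somewhat less if that tail is uneven. A community in which several lineages, each containing multiple variants, share the reads more evenly could plausibly reach 3.5 to 4.5. The exact values will depend on the sediments, but trimming rare sequences would not close a gap of that kind.

On the stated assumptions, DNA-based Shannon diversity should be clearly higher beneath productive waters and lower at the nutrient-poor sites, where a few ammonia oxidisers dominate. The difference will mainly reflect evenness and can appear even if both groups contain similar numbers of variants. The proposed processing is well suited to detecting it, with the nine sites serving as the independent units of comparison.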